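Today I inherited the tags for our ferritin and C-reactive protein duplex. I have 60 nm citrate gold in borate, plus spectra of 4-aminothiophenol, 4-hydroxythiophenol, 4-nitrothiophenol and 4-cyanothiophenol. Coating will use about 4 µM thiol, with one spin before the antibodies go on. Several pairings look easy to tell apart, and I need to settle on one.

A tag's spectrum comes from thiol that has pushed citrate off the gold, so my signal costs some of the charge holding the particles apart. Electron-withdrawing substituents keep that cost low, whereas being hydrophilic offers no protection. I should therefore shortlist by Hammett σp and only then compare bands. Amino (−0.66) and hydroxy (−0.37) would probably precipitate everything. I will take nitro (0.78) and cyano (0.66), whose bands are distinct. Since the trend is approximate, I will check their absorbance after resuspension against uncoated gold spun alongside them.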